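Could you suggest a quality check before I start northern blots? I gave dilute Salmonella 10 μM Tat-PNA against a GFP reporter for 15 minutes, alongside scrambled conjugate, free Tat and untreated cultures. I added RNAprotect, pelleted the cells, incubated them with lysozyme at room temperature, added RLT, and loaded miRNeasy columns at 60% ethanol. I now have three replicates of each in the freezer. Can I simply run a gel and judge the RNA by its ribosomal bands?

Your cells were opened with lysozyme, and that settles the main concern with these samples. Tat-PNA treatment followed by hot formamide lysis can shift the apparent sizes of 23S and 16S rRNA, even after a column. Mild lysozyme lysis gives normal bands, so you can run the ordinary check on the RNA you already have.

1. Thaw the samples on ice and measure their concentrations. A fluorescent RNA assay is useful, since small cultures yield dilute RNA.

2. Prepare a 6% polyacrylamide gel containing 7 M urea, using RNase-free solutions and equipment.

3. Take the same amount from every sample, between 60 and 100 ng, and prepare it for loading as you normally would. Equal loading keeps a faint lane from being mistaken for loss of RNA.

4. Load the four conditions from each replicate side by side, with an RNA ladder. Each treated sample then has an untreated reference close by.

5. Run the gel, stain it with SYBR Gold, and image it without saturating the ribosomal bands.

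6. Compare the lanes. Good preparations have distinct rRNA bands that align with the untreated ones and are similarly strong. If a lane has weakened ribosomal bands with material trailing beneath them, suspect degradation in the usual way and prepare that sample again.

7. Judge the bottom of the gel separately. Both targeting and scrambled conjugates can give a smear below 100 nucleotides. Its identity is unknown, and it is not sufficient reason to reject a sample with sound ribosomal bands.

Take the samples that pass straight to your northern blots. There is no need to grow more cultures or compare extraction methods first.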